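A rule modelled on the clearest positives throws out real cases that look different. I met this twice in today's reading.

Rotary molecular motors are timed by watching attached beads. Keeping only beads that draw neat circles discards real rotors with blurry tracks, and can lower the estimated speed, since the neat ones may be slower.

Likewise, sorting B cells with mutated antibody genes by requiring the marker GL7 misses a mutated population, probably because maturing cells lose it. In both cases, the survivors look convincing and say nothing about the rejects.

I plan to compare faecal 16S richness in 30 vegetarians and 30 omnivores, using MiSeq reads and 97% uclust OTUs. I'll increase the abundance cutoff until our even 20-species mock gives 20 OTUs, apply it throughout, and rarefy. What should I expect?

My rule, too, would be modelled on easy cases. The mock's abundant members are the neat circles, and rare gut bacteria are the cells without GL7. So I expect a tidy mock and depleted faecal samples, with any dietary difference among rare taxa hidden. Such cutoffs can halve faecal richness, though how much of that loss is real taxa is uncertain.

I won't raise the cutoff to correct the mock, then. I'll drop OTUs with one or two reads, start at 0.005% of total reads, and inspect what neighbouring cutoffs remove from the faecal samples, blind to diet. Uclust can leave hundreds of spurious OTUs, so if the mock remains several-fold too rich, I'll check for chimeras and contamination and move to UPARSE or a denoiser.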